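Anyone measuring binding by flow cytometry would assume that albumin does nothing to a protein that doesn't bind it. Yet at blood-like concentrations it can raise the signal from cells displaying a binder for some other target, possibly through crowding or reduced loss of target to plastic. Non-binding controls stay flat.

So a bystander, in sufficient quantity, can boost a responsive sample and leave the negative control untouched.

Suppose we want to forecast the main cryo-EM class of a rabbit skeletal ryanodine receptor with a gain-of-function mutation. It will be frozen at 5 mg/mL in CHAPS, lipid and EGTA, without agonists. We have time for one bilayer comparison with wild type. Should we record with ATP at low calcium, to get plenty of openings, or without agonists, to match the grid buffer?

Notice that neither recording really matches the grid, where the channel is surrounded by detergent. That is our albumin. The mutant is the responsive sample, and wild type is the control that stays flat. The mechanisms needn't be alike, but this preparation too can push upwards, probably through CHAPS. A sensitized receptor can freeze mostly open while wild type stays closed. Resting recordings, in which both barely open, would have you predict the wrong majority.

Choose mild stimulation, with 2 mM ATP at 40 nM free calcium, because the preparation may itself be a mild activator. If the mutant opens far more than wild type, plan for a possible open majority. Then image both with the same detergent, buffer, support and processing. Look for the same ranking as in the bilayers, without expecting the same numbers.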